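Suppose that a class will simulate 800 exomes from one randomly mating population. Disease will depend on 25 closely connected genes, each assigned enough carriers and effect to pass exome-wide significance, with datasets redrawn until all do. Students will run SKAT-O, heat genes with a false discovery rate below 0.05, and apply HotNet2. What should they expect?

Ancestry confounding is the usual worry, but a single randomly mating population has no structure to cause it.

A subtler question concerns the threshold preceding the network analysis. Such a hurdle distorts results when some true cases are too slight to clear it. In underpowered exome studies many are, and HotNet2 cannot restore them, which is why heat normally goes to genes with q < 0.5, or the top 20 when fewer pass.

This exercise contains no slight cases. All 25 causal genes pass a stricter test by construction, so all receive heat, and they exceed the 20 needed to run. Students should expect much or all of the module, depending on the edge threshold, and can use the 0.05 cutoff as planned.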